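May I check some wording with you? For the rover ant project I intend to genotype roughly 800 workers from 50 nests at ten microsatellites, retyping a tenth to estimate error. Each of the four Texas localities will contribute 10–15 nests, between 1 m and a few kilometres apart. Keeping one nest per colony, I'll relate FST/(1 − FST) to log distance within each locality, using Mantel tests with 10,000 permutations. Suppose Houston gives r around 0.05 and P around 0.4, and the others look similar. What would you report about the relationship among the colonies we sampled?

I start from what this regression was built for: sexually reproducing populations, sampled as unrelated individuals, near a balance between drift and dispersal. Your units are colonies, and their workers are close relatives, so sixteen workers may represent only a queen and her mate. That makes pairwise FST high even when mating is random. Would it hide a spatial pattern? It mostly raises the baseline and adds scatter, since colonies with related founders should still be less differentiated than unrelated ones. Queen number would have to vary substantially to swamp a strong trend, and your worker genotypes will reveal that. Keeping one nest per colony also removes the obvious source of false similarity at short distances.

Next I wonder about equilibrium. If this is the introduced dark rover ant, recent arrival and transport in soil or plants could flatten the relationship, just as long mating flights could. That would matter if you converted the slope into a dispersal distance, but it doesn't alter a description of the colonies sampled.

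Finally, I count at most 10–15 colonies per test, however many workers are typed. A weak trend, or kinship confined to a few metres, could escape detection. Still, correlations near zero in all four localities, over distances spanning about three orders of magnitude, make a strong general trend unlikely.

So I would report: "We detected no isolation by distance among the sampled colonies within any of the four localities. Pairwise FST/(1 − FST) was not significantly correlated with log geographic distance (Houston: Mantel r ≈ 0.05, P ≈ 0.4; 10,000 permutations)." I'd give each locality's statistics, colony count and distance range after removing duplicate nests. In ordinary words, neighbouring colonies were not detectably more alike than colonies a few kilometres apart.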